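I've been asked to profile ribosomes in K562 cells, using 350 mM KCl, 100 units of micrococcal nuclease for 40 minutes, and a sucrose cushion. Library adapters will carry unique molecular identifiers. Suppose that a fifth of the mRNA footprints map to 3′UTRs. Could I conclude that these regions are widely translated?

PCR duplication is the obvious objection, but the molecular identifiers will let me remove duplicates.

What bothers me more is judging something by its survival in a single concentrated solution. An abundant additive can blunt the treatment, making whatever remains look tough. The protease inhibitor PAI-1 seems resistant to copper in its salty storage buffer, possibly because the salt stabilises it or weakens copper binding.

My treatment is the nuclease, and KCl may be restraining it, though that is unproven. I could get an inflated 3′UTR share, then argue wrongly that anything surviving so much salt must be translating.

So no, I couldn't conclude that. These footprints can endure high salt yet yield easily to digestion, giving a larger share at 350 mM than at 100 mM. I must count salt as a digestion variable and stop thinking of it as a stringent wash. Findings vary between labs, so I'll split one lysate between those concentrations and titrate the nuclease in each, up to sixfold more for 2.5 hours. If the effect applies here, either lower salt or heavier digestion should shrink the share.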